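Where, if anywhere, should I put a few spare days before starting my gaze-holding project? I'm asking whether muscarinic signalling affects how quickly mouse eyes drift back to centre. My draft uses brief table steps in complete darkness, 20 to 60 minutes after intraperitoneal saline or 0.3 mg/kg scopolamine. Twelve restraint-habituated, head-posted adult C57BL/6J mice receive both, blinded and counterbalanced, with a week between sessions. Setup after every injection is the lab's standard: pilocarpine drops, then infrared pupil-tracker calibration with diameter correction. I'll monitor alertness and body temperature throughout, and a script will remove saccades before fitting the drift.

Scopolamine can change arousal and temperature, both of which could affect drift, but you are monitoring them. A week is ample for washout, counterbalancing handles order, and habituation limits restraint stress. Darkness removes visual stabilisation, and your script deals with saccades, so I see little to gain in those places.

The drops deserve more thought. Pilocarpine is there to keep the pupil small enough to track in darkness, but it is a muscarinic agonist, acting on the very receptors you are asking about. Eye drops are absorbed through the conjunctiva and nasal lining, and a mouse is small. As an illustration, five microlitres of a 1% solution contains 50 micrograms, or 2 mg/kg in a 25 gram animal. Only some would be absorbed, but pilocarpine can enter the brain. Your saline sessions might therefore measure gaze holding under muscarinic stimulation, and an apparent scopolamine effect might just be its reversal. Giving both groups the same drops does not cancel that interaction.

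There is also trouble at the eye, where scopolamine opposes the constriction. Pupils may be larger, partly hidden by the lids and changing over the session in just one condition. Diameter correction helps with apparent position shifts within its calibrated range, but it cannot recover a hidden pupil edge or undo a drug effect in the brain. Physostigmine would be no escape, since it also boosts cholinergic signalling, and a lower pilocarpine dose would be even more easily overcome by scopolamine.

I would put the spare days into recording without any miotic, by having your camera follow a small infrared-visible marker on the eye, calibrated against known rotations. Try it in a couple of spare mice in darkness, after saline and after scopolamine, looking for stable calibration and freely moving eyes across the whole 20 to 60 minute window. If that holds, run your crossover as drafted with the drops omitted. If the marker slips or hampers movement, delay the start and move to magnetic eye tracking, which also needs no pupil.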